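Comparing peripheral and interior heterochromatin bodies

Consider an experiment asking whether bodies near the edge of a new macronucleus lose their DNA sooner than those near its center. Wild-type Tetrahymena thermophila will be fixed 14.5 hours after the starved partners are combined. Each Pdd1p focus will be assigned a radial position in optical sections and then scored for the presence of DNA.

The customary readout is DAPI intensity, which would make bodies appear empty while DNA remains in them. Poor DAPI staining is characteristic of these structures at this age, as is intense labeling by an anti-DNA antibody.

Include that antibody in the immunostain, define the bodies by Pdd1p, and measure their antibody fluorescence relative to adjacent chromatin. In situ hybridization for Tlr1 supplies corroboration that an eliminated element is present. Compare the peripheral and interior groups using the antibody values, and present these as staining ratios rather than DNA concentrations.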